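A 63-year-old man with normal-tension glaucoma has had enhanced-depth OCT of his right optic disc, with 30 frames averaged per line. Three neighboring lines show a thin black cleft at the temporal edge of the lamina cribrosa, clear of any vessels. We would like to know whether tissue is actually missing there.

Start with what makes a pixel bright. Returning light has two orthogonal complex components, E1 and E2. Conventional OCT measures their projection onto the reference polarization. For a reference shared equally between them,

I ∝ |E1 + E2|² = |E1|² + |E2|² + 2Re(E1E2*).

Birefringent sclera shifts their relative phase. When E2 approaches −E1, the last term cancels the others, and reflective tissue turns black. Collagen is arranged the same way in every frame and similarly in neighboring lines, so neither averaging nor repetition, even en face, exposes the error.

Dropping the cross term leaves |E1|² + |E2|², the total power, whatever the polarization.

The test follows directly. Rescan densely on a polarization-diversity instrument with balanced reference powers, and compute both images. Find the cleft in |E1 + E2|² to fix the location, then inspect the identical slice in the total-power image. Restored tissue means the cleft was artifactual. Continued darkness supports a defect if shadowing is excluded. Paired en face views should agree.

A single-channel recording cannot supply the missing component. With that alone, report a suspected defect and state that birefringence was not ruled out.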